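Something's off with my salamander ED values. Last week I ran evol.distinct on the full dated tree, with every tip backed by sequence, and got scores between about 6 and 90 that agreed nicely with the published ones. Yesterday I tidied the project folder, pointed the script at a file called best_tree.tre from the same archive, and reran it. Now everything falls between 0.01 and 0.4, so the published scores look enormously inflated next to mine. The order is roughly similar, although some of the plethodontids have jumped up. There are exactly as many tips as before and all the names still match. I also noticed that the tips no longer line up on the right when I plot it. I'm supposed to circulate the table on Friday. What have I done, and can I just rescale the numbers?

You've almost certainly loaded an undated tree, with branch lengths in substitutions per site instead of millions of years. That explains both the tiny scores and the ragged tips. Don't rescale, because rates differ among lineages, and faster evolution probably accounts for your plethodontids jumping.

Look in the archive for the dated file, often labelled chronogram, timetree or MCC. With ape, is.ultrametric(tree) should return TRUE, allowing for rounding, and max(node.depth.edgelength(tree)) should match the published root age. Rerun on that and you should recover last week's values.

If the file has gone, download it again from the paper's supplement, or circulate last week's output on Friday if you saved it. Adding stopifnot(is.ultrametric(tree, tol = 1e-5)) to the script will catch any repeat.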